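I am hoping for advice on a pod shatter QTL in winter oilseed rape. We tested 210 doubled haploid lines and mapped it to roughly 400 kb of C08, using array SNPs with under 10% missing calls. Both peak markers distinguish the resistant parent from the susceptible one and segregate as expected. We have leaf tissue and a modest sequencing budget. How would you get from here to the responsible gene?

Put back the SNPs that exceeded your 10% cutoff and view the interval in physical order. You are looking for a run that fails in one parent and repeatedly in the same half of the population. That would suggest a missing C08 segment, and your filter would have erased it. Your peak markers could sit inside it, apparently calling the A homoeologue as an allele. Code any run as present or absent and compare shatter scores between the groups.

Then work through the following.

1. Verify the copies before buying C-specific primers, whose failure would be ambiguous. Use a pair matching both subgenomes on either side of diagnostic bases. Both parents should give a band, so the answer lies in the Sanger traces. Two peaks per diagnostic site indicate A and C, while only the A peak suggests C loss.

2. Spend the budget on roughly tenfold long-read coverage. Align to a contiguous assembly, ideally of the intact parent, and exclude secondary alignments. Calculate interval depth divided by chromosome average for each homoeologue. Expect about zero for C with two for A if A replaced it, and zero with one if C was simply deleted.

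3. Locate any exchange using reads that pass between subgenomes. Break them into 15-mers, remove the shared ones and find the transition among those left. Amplify and sequence both junctions, then adopt one for genotyping after testing it on known heterozygotes, such as your F1.

4. Catalogue all missing, duplicated and broken genes. Search the assembly directly, as homoeologues may be unannotated. Examine each copy's sequence and pod expression separately, because extra A transcripts can outweigh the loss. With many genes changing together, only functional tests will identify the cause.

Evidence for this probe behaviour is narrow and indirect, so let your checks decide. Isolated failures usually reflect DNA quality or mismatches, and normal neighbouring calls with normal depths clear you for conventional allele comparison.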